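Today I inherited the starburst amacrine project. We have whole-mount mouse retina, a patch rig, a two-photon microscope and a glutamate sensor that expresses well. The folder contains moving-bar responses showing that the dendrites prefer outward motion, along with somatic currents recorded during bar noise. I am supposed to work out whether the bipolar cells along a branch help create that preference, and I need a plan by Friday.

My first impulse is to look for tilt in the somatic space-time map. But what would I conclude without one? Each bar activates many overlapping bipolar cells, and even perfect voltage clamp records their sum. Differences in size, orientation or surround could supply almost as much selectivity as kinetics and leave nothing recognizable. Most of my rig time must therefore go to individual inputs.

I will establish a branch's preferred direction and image glutamate along it, keeping regions small so that merged terminals do not look like wide fields. Moving bars will tell me whether any site is already tuned.

Then I will show independent black or white 20 µm bars perpendicular to that axis, with extra orientations to reveal elongation. Pilot responses will set the update interval within 20–200 ms, and I will stop when split halves agree.

For each site, I will average after bar onset in 20 ms bins. The central position gives kinetics, the profile at peak time gives half-maximum width, and the flanks give surround strength, extent and timing. I will regress each on position, with cells nested within mice.

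What should flashes and motion show? A timing mechanism puts slow inputs near the soma and fast ones distally. A size mechanism puts larger fields distally, with unchanged flash kinetics but longer motion responses. An orientation mechanism turns long axes from across the branch to along it. Surround gradients could go either way.

Last, I will sum the fitted inputs and predict withheld motion responses at several speeds. My index is ΣR(θ)cos(θ)/ΣR(θ), using peak response R at angle θ from preferred. Making one property uniform at a time will show its contribution.

These expectations come from simulations, so I must check that our noise permits repeatable widths. Inhibition will remain an open question.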